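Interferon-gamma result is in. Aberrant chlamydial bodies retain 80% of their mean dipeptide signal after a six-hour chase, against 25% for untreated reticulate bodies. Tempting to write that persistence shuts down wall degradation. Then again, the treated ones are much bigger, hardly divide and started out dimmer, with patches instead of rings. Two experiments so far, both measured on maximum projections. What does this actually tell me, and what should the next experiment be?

It tells you that aberrant bodies keep more of their mean signal, but not yet that degradation has stopped. Two divisions in six hours would take reticulate bodies to 25% by dilution alone, so the difference could simply reflect division arrest. Chlamydia also keep incorporating retained dipeptide after washing, even against excess D-Ala-D-Ala, so steady signal can hide rapid turnover. Maximum projections cannot compare amounts between objects of different size and shape, and background inflates retention in dim ones. For now, write that signal persisted longer under interferon-gamma in two preliminary experiments.

Next, chase both groups with vehicle or a reversible MreB inhibitor to stop incorporation (125 µM MP265, or the more toxic A22 at 75 µM). First confirm that it prevents labelling in each group, since persistent forms may respond differently. Fix at 0, 5, 15, 30 and 60 minutes, then two, four and six hours. In extra wells, remove the inhibitor after an hour and fix an hour later. Signal returning without new probe reveals stored or recycled label.

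Measure total label per inclusion by summing unsaturated z-stacks through whole inclusions, subtracting background from matched no-probe controls. Use an independent bacterial stain for masks, numbers and volume, and run three independent infections. If you kept the stacks, try this analysis on them first.

Include an arm with tryptophan restored and interferon removed, followed for up to 24 hours, and repeat the blocked chase on recovery. A second pulse in parallel wells after the vehicle chase will show whether synthesis continues.

If total label holds steady in both vehicle groups, your original difference was dilution or geometry. Under the block, reticulate bodies should lose most label within an hour. If aberrant bodies do too, degradation is still active. If they keep it, you have evidence for slower degradation in persistence, although the inhibitor might itself alter the rate.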